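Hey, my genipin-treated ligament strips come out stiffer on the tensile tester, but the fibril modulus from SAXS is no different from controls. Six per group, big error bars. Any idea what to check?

Both results could be right. Genipin can stiffen tissue by reducing sliding between fibrils without stiffening the fibrils themselves. Plot fibril strain against tissue strain for each strip, ideally using video markers to exclude grip slip. A steeper slope after treatment supports that explanation.

With six per group you could also be missing a real difference, so see whether its confidence interval includes stiffening as large as the tester showed. To cut scatter, check the wet cross-sectional areas, fit both moduli over the same stress range beyond the toe, and average several beam positions, since ligament bundles load unevenly.

If it remains inconclusive, pair treated and control strips from each ligament and use your present scatter to choose the sample size.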